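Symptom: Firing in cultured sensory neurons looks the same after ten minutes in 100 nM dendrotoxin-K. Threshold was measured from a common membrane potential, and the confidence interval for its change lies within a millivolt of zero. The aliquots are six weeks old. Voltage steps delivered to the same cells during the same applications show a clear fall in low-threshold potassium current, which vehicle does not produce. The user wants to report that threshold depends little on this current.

Report the result as planned. Lost potency is a concern when a null result comes from dendrotoxin stored for more than about four weeks with no evidence that it still works. Here the toxin reduced potassium current in the very cells being tested, so it was active and reached them. The interval also excludes the modest fall of 1.5 to 4 mV that block can produce elsewhere. Present the threshold change and its interval beside the current measurements, and limit the conclusion to somatic threshold under these conditions. No repeat is needed.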